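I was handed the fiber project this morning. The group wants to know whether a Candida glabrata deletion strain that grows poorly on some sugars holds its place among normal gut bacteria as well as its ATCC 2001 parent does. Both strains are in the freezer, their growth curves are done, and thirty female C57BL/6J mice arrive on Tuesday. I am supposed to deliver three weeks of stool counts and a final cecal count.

I need those bacteria intact, so antibiotics could hide the defect. On chow and plain water, one gavage of 10⁸ cells can leave about 10³ CFU/g in the cecum at three weeks. But that comes from one facility. Elsewhere mice can clear similar doses within days, and nobody knows why.

I'll pilot the parent first, untreated, across several cages. I'll plate undiluted homogenate, since 0.1 mL from 50 mg in 1 mL would give only five colonies. If most mice plateau and remain positive on day 21, with saline controls negative, I'll proceed. I should warn everyone that clearance is possible.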